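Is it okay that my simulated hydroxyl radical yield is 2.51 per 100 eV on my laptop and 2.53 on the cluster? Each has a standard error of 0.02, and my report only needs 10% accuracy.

Yes, that's fine. The difference of 0.02 is smaller than its own standard error of about 0.03 for independent runs, so it is ordinary Monte Carlo scatter. It is also under 1%, well inside your 10% requirement.

Report either value, or, if the runs used the same settings and different seeds, average them to get 2.52 per 100 eV with a standard error of 0.014.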